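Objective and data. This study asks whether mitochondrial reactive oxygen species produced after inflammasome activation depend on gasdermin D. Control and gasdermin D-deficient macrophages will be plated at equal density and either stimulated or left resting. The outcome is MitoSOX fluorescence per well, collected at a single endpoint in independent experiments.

Planned analysis. Because rupture selectively removes control cells and lowers their apparent signal, every condition will be run with and without 5 mM glycine, maintained from one hour before stimulation onward. Glycine restrains lysis while sparing pore activity. We will interpret genotype comparisons only after confirming that glycine approximately equalizes lactate dehydrogenase release; otherwise, we will repeat with shorter or milder stimulation. Blank-corrected signals, divided by matched resting values, will enter a two-way ANOVA testing the genotype-by-glycine interaction. Higher control signal emerging under protection will support a gasdermin D contribution obscured by lysis.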